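Nicking yeast DNA on both sides of a repeated gene can add copies. Yet two strong nicks can add fewer than a strong and a moderate one, possibly because simultaneous breaks hinder repair.

Likewise, soil pseudomonads may show little induced mutation after heavy ultraviolet exposure but plenty after a light dose, probably because mutants must survive to be counted. In both cases, maximum force gives less of what is wanted.

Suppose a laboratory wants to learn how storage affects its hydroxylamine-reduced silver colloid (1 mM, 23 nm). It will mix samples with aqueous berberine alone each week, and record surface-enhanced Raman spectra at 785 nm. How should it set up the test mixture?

An input that drives the process has yet to be set, and choosing plenty risks overshooting an optimum. Berberine, which clumps the silver into signal-boosting clusters, stands where the nicks and the ultraviolet stood, though the mechanisms differ. A saturating dose would make good colloid look poor from the first week.

The signal here crests narrowly around 1 µM. It drops severalfold at 10-100 µM and disappears at 0.1 µM. Calculating a single molecular coat is too uncertain to find that crest, and overdosed mixtures still clump. The better guide is the extinction band near 700 nm, which is strongest at the best dose. Check that on fresh colloid, then use one part 20 µM berberine to nineteen parts colloid every week, measuring immediately.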